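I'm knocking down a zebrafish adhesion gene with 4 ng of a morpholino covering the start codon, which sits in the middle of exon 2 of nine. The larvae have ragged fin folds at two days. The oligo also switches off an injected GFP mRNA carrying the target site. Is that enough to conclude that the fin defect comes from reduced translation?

Run RT-PCR from exon 1 to exon 3 on larvae given 4 ng before concluding that. Exon 2 is internal, so an oligo bound there can make the spliceosome skip it, start codon included. Your GFP mRNA has no introns and cannot reveal this.

Confirm the target's genomic position, and do so for any replacement oligo. One straddling an exon junction can cause intron retention through a match of roughly 12 bases, though evidence for that is limited.

Inspect the gel for both outcomes, either of which may be absent. Subtract exon 2 from the normal size for skipping, and add the intron for retention, using an intronic primer if it is long. A bigger band counts only if it persists after DNase, is missing without reverse transcriptase and is stronger than in control-injected clutchmates. Sequence new bands for lost starts or premature stops.

Because aberrant RNA may be degraded, measure the remaining normal transcript relative to a housekeeping transcript. Finally, examine splicing in close paralogues and reproduce the ragged fins with a non-overlapping morpholino.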